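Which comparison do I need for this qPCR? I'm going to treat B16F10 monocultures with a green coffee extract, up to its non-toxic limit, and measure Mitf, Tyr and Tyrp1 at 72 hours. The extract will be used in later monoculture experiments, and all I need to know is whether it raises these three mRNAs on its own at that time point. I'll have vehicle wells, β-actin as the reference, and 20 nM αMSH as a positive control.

Compare extract-treated cells directly with vehicle, using 2^(−ΔΔCt) against β-actin, and judge your positive control by Mitf and Tyr.

Flat transcripts can mislead when people take them to mean that an extract has no melanogenic activity, since a response can emerge with low αMSH or keratinocytes. You are asking only what the extract does unaided, and plain monoculture is exactly the test for that. Run it as planned. If the control responds and the extract wells don't, conclude that the extract alone does not raise these transcripts at 72 hours at your doses.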